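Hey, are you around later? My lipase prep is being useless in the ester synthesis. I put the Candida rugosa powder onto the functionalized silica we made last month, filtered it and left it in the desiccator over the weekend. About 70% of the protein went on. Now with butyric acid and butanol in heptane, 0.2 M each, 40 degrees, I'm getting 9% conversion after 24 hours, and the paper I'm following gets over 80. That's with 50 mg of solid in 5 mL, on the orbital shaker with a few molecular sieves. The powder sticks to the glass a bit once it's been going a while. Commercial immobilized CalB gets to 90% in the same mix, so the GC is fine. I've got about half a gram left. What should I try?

My best bet is that the enzyme is too dry. Candida rugosa lipase needs some bound water, and yours has had a weekend in the desiccator followed by sieves. CalB tolerates dryness, so it doesn't control for this. Leave out the sieves and hold 150 mg of your solid overnight in a closed jar beside saturated sodium chloride, which gives a water activity of 0.75.

These are the causes I'd consider, in order:

1. It's too dry. Compare the rehydrated solid with the dry one, both without sieves. Don't pipette water straight on, because it will clump. The sticking suggests some water collects later, so if a run starts well and then cakes and stalls, add sieves only at that point.

2. There's little active lipase on the silica. The crude powder is mostly not lipase, and 70% protein bound says nothing about activity. Assay a few milligrams with p-nitrophenyl butyrate or tributyrin in pH 7 buffer against the free powder, then compare your units per reaction with the paper's. If it's low, use more solid or reload.

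3. The substrates are harming it. Butyric acid acidifies the enzyme's water layer and butanol inhibits, especially when polar silica concentrates them. Try 0.05 M of each, and if that helps, feed them in portions. Always add the enzyme last.

Do the hydrolysis assay today. Tomorrow, set up four 1 mL reactions in tightly capped vials: dry solid, rehydrated solid, rehydrated solid with dilute substrates, and an equivalent amount of free powder. Use 10 mg of solid per vial and sample at 2, 6 and 24 hours. Compare the amount of ester formed, since percent conversion flatters the dilute run.

If the solid is dead in buffer too, remake it on octyl silica or macroporous polypropylene from 10 to 25 mM phosphate at pH 7, and dry it only briefly. If you just need the ester, use the CalB.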